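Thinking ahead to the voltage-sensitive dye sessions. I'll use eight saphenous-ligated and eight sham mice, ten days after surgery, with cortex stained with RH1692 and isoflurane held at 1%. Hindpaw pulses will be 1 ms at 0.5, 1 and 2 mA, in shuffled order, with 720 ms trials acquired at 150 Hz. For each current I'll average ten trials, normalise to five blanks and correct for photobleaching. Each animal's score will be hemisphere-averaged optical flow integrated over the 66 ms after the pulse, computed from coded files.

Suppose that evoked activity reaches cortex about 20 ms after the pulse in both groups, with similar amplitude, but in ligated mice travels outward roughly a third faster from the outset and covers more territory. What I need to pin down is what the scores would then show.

Consider what the mouse's cortex experiences. It has been exposed and bathed in dye, and now sits under steady light anaesthesia while brief volleys arrive from the paw. For about 20 ms after each pulse, nothing evoked has reached it. A patch then depolarises and recruits its neighbours. With frames every 6.7 ms, your window holds about ten frames, roughly seven of which capture that spread.

One concern is whether the cortex stays in the same state through the session. Anaesthetic depth can drift, the dye bleaches, and a 2 mA pulse may briefly alter the response to the next. However, single 1 ms pulses are a modest load, shuffling distributes carryover across currents, and both groups get the same treatment. Drift would have to differ systematically between groups to cancel a speed advantage of a third, and you have supposed that the advantage is present during recording.

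The other concern is that the faster wave might finish early or outrun the flow algorithm, letting the sham score catch up. At a rough 30–100 µm per millisecond, a front advances 0.2–0.7 mm per frame and about 1.5–4.5 mm in the available 46 ms. Those steps are smaller than the millimetre-scale response, so they should be trackable. Even if the faster front slows near the end, it has recruited more territory, and the window mainly captures expansion rather than the later decay. Similar amplitudes also mean that flow should be estimated about equally well in both groups.

The ligated mice should therefore score higher at each current where this faster spread occurs, assuming you average flow magnitudes, since opposing vectors would cancel. Both greater speed and more moving pixels raise the hemisphere average. The increase need not be exactly a third: recruited area can enlarge it, while background flow dilutes it. Report it as greater early spread of activity rather than as propagation speed alone.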